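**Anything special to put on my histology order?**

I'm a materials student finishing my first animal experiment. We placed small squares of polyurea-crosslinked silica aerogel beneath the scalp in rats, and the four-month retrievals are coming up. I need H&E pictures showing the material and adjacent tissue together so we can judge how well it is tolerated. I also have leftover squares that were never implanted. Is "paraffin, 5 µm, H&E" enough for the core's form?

**Best answer**

With that order, most cores will reach for Superfrost, silane or poly-L-lysine slides, and your aerogel will probably float off early in staining. It tolerates the wax processing and the knife, so everything looks fine until you get back tissue around an empty rectangle. That is easily misread as resorption or a cyst. Any cells carried away with it could also make the material seem better tolerated than it is.

Add this to the form: **"Please mount on egg albumin-coated glass slides."** That coating can keep the aerogel there through H&E and coverslipping. It may act as a glue for the stiff, porous slice, though that explanation is untested. Polymethylmethacrylate embedding on plastic slides retains it too, but the plastic's refractive index will hurt your pictures.

Then work in this order:

1. At retrieval, write down whether each square is present, its size and its condition.
2. Ask for extra sections, as the hard squares can take a few tries to cut evenly.
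3. Have a leftover square embedded, and stain a section of it alongside one tissue section before the main run. There isn't much evidence on how consistently albumin works.
4. Look at both before dewaxing and after coverslipping. If aerogel is missing from the start, troubleshoot cutting and transfer. If it vanishes in between, troubleshoot adhesion.
5. Get any slides with gaps recut onto albumin. If you can't, score the neighboring tissue and call the implant area and damaged border not assessable. Don't infer degradation from a gap.
6. Tell your scorer the coating and share the leftover-square slide for comparing staining, streaks, darker spots and blurry regions.

Avoid claiming pore ingrowth from tissue contact, since nanometer pores are invisible by light microscopy. If you later change formulation or try cryosections or antibodies, test retention afresh.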